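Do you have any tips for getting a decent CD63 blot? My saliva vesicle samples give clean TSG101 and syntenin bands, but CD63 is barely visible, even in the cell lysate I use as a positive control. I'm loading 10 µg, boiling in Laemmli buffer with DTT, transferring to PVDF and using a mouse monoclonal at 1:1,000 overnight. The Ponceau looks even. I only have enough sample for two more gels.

Leave out the DTT. Many common CD63 monoclonals, including H5C6 and TS63, recognize an epitope that depends on disulfide bonds, so reduction nearly abolishes binding. That fits your weak positive control and good TSG101 and syntenin bands. Check your clone's datasheet, then use fresh aliquots in Laemmli buffer with no DTT or mercaptoethanol, heated at 70 °C for 10 minutes. Samples already boiled in DTT can't be reliably rescued.

Before spending either vesicle gel, test this on lysate alone. Run 20 µg reduced and nonreduced on a 10 or 12% gel, with a couple of empty lanes between them because DTT diffuses sideways. Keep the antibody at 1:1,000 overnight so that you change only the sample treatment. Image the whole membrane, since CD63 is heavily glycosylated and normally runs as a smear from about 30 to 60 kDa, which is easy to dismiss as background.

If both lanes stay faint, suspect the antibody or detection. Confirm that the clone recognizes human CD63, assuming this is human saliva, and is validated for blotting. Try 1:250 to 1:500 with a more sensitive substrate, and test your anti-mouse secondary with a mouse primary you trust, especially if your working antibodies are rabbit. Make sure the lysate is from cells known to express CD63, too. If that fails, borrow one of the clones above, or use an antibody validated on reduced samples if all your material is already in DTT.

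Once the lysate works, run 10 µg of nonreduced vesicles beside it and keep the last gel in reserve. Include a secondary-only strip if you can spare a lane, because saliva contains immunoglobulins that can cross-react. Should CD63 remain weak only in the vesicles, load 20 µg or probe for CD9 or CD81, also nonreduced. Either serves as a transmembrane marker for routine characterization.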